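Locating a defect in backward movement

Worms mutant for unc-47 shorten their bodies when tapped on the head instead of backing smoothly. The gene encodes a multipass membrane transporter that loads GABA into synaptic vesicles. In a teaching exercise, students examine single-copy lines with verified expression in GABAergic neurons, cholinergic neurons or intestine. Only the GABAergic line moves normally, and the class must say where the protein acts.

The usual reading holds: UNC-47 acts in GABAergic neurons to restore movement. Score the lines blind beside mutant and wild-type controls, and report the fraction backing normally.

Extra caution applies to secreted processing enzymes, such as convertases, which sometimes rescue from tissues that do not detectably make their substrates. That behavior varies among laboratories and needs checking with several promoters and tissue-specific removal. UNC-47, however, is embedded in membrane and fills vesicles within the cell that makes it. Rescue by released protein is not a concern, so the standard comparison is enough.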